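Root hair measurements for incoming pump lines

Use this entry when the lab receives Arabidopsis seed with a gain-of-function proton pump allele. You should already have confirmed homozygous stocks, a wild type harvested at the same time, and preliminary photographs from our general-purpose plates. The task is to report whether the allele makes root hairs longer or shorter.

1. Prepare plates with 10 mM MES (1.95 g/L anhydrous), pH 5.7. At the usual 0.5 g/L, these roots acidify the agar enough to stunt their own hairs.
2. Prepare 0.5 g/L plates at the same pH, because you need both to see the buffer's influence.
3. Sow each genotype on both and image on day three, so that age cannot explain differences.
4. Report mutant minus wild-type length for each medium, because the sign can flip. A deficit lost at 10 mM indicates acidified medium.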